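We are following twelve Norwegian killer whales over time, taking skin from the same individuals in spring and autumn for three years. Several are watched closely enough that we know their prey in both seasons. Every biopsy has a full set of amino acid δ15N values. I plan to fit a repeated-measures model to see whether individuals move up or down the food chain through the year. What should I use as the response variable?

Use trophic position from proline: TP = 1 + (Pro − Phe − 3.1)/4.5, keeping the constants fixed across dates. Repeated sampling cannot rescue the standard glutamic acid equation, which overstates enrichment per step and lands about two levels low.

Because the proline version does not succeed in every dataset, first confirm that your closely watched whales sit about one level above their diet-weighted prey average. Restrict the model to this population's skin, remembering that each biopsy integrates months. A flat TP or threonine trend cannot exclude occasional mammal meals, so also cluster multi-amino-acid profiles and look for individuals changing groups.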